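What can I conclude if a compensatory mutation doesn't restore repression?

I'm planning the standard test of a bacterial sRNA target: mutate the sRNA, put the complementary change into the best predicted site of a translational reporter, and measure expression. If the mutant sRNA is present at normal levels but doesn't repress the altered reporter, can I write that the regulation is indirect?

Not yet. Those sRNA bases may match your mRNA twice. With one overexpressed OxyS mutant, fixing only the top nusG site gives no rescue and leaves some wild-type repression, yet fixing both switches specificity. That needn't generalize, but it is cheap to check. Look nearby for another match to the mutated stretch, including upstream of the ribosome-binding site. Compensate each site alone and both together, comparing every reporter with its own empty-vector baseline. If any altered reporter responds only to the mutant, and the original only to wild-type, conclude that pairing is direct.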